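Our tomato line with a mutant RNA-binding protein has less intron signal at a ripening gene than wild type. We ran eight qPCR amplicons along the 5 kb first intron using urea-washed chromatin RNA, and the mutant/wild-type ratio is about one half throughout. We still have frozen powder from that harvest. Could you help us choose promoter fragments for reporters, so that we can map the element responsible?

Most people would start deleting promoter segments, but faster splicing can also give flat ratios. Washed chromatin may retain slowly degraded lariats whose 3'-weighted signal cancels the nascent gradient, although this is unlikely in long mammalian introns.

Tile total RNA from your powder. Check the calibrated wild-type profile first: a 5'-to-3' decline means lariat degradation outpaces elongation, so a rising mutant/wild-type total RNA ratio indicates slower splicing. Fit both ratio profiles as nascent plus lariat signal, estimating the fraction of lariats retained on chromatin. Build reporters only if initiation still differs.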